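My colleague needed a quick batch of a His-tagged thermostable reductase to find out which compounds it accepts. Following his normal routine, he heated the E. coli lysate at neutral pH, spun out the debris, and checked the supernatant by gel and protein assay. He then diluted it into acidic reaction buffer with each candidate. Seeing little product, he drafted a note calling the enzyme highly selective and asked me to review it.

The conclusion is premature. An enzyme that stays dissolved through neutral heating can still largely precipitate in acid, and both his checks came before acidification.

He should repeat the reactions using unheated lysate purified on cobalt or nickel resin, washing at neutral pH, eluting at pH 7.4 and acidifying only at reaction assembly.

This failure is not established for thermostable enzymes generally, so he should test both preparations. After a full-length incubation under assay conditions, he should centrifuge each and compare supernatant and pellet by SDS-PAGE. Negatives count only if the enzyme remains soluble and converts a known substrate.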